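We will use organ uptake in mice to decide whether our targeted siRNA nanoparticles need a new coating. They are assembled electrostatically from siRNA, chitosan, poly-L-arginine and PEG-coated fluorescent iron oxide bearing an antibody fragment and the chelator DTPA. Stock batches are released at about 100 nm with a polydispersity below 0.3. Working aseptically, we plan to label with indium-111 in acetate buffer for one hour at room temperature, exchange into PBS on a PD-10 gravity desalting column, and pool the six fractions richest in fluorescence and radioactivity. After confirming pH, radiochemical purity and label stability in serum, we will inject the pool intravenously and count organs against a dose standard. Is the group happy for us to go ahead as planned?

The 100 nm release figure describes your stock, and the particles go through two buffer changes before reaching a mouse. They are held together by charge, so they can rearrange at each step. Chitosan has a pKa near 6.5, making it highly charged in acidic acetate but only around a tenth charged at pH 7.4. PBS also screens repulsion beyond about a nanometre, and phosphate can bridge polycations. Poly-L-arginine stays charged and PEG offers some protection, so the particles may survive, but swelling or aggregation is plausible.

Your checks would miss that change. A PD-10 column separates small molecules from large material, so intact particles, modest aggregates and released iron oxide can all emerge together. Each would be fluorescent and radioactive, with excellent radiochemical purity and a label that stays attached in serum. Yet larger particles are cleared faster by liver and spleen, and clumps of several microns lodge in lung capillaries. You could then blame the coating for uptake caused by the labelling procedure.

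Loss of indium to transferrin worries me much less, because DTPA holds it well and your serum test addresses that directly. Radiation damage should be minor over an hour at ordinary tracer activities. Pooling six fractions could catch some unbound indium, depending on their volume, but your purity measurement would reveal it. None of these calls for extra work.

Before you inject, I would add one release test, which is to measure size and polydispersity on the final PBS pool against your stock specification, after the same delay the doses will experience. If radioactive samples cannot enter your light-scattering instrument, take the same batch through the whole procedure with nonradioactive indium. Proceed if it remains near 100 nm and below 0.3, and otherwise correct the labelling or exchange conditions first. I cannot say that aggregation is more likely than not, but I am confident that your present checks could pass an altered preparation and mislead the coating decision.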